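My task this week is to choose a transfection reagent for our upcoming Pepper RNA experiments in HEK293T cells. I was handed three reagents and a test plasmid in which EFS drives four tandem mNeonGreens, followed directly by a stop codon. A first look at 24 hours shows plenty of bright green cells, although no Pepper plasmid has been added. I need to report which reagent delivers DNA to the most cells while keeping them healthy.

Keep the EFS plasmid and compare the reagents by the percentage of live cells that turn green. Brightness without Pepper would worry me if the protein carried tDeg. Such a reporter depends on degradation to stay dark, and EFS can apparently make it faster than HEK293T cells remove it. In that case I would compare UbC and miniCMV before proceeding.

This reading frame ends right after the fluorescent proteins, though. It has no degron, so there is no dark state to protect and no reason for Pepper to matter. Green cells mean that the DNA arrived and was expressed, and strong expression makes them easier to count.

I will seed equal numbers of cells, give replicate wells the same amount of DNA with each reagent, and include untransfected wells. At 24 hours I will add a viability dye, gate on live single cells and set the green threshold from the untransfected sample. I will then recommend the reagent with the highest positive fraction and acceptable survival.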